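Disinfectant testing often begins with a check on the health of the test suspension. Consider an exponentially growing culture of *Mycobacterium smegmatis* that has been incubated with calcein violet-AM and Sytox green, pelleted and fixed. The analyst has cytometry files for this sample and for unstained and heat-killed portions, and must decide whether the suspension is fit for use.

A healthy suspension should be expected to read about 90–95% calcein-only, with at most 5% Sytox-only. Neither the mycobacterial envelope nor fixation justifies settling for 60–70%. Set the calcein threshold on unstained cells, but place the Sytox boundary around the whole stained live population, whose background fluorescence can otherwise be mistaken for injury. If many cells remain double-positive, check the culture's age. Because these figures derive from a single *M. tuberculosis* strain, confirm them in this species using young cultures mixed with known proportions of killed cells.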